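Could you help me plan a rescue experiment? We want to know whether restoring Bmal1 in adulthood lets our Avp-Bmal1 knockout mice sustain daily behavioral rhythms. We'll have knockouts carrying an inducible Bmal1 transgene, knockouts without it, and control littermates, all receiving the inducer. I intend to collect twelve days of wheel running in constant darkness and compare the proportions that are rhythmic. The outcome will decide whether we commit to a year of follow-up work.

Extend the darkness to about four weeks and judge rescue at the end. In one Avp-Bmal1 line, most knockouts run with a split, long-period pattern at first and only lose a detectable wheel rhythm after about 10 to 20 days. Over twelve days, your unrescued mice could still score as rhythmic and conceal a real benefit.

1. **Establish your baseline.** Laboratories report different outcomes, so randomize some unrescued knockouts and controls to wheel or wheel-free cages, all with motion sensors. Record five dark weeks and score the opening and closing 7 and 14 days. Most knockouts of that line appear to keep a weak home-cage rhythm.
2. **Choose the readout.** If most of yours lose wheel rhythms while most without wheels remain rhythmic in the same windows, carry both assays forward. If both groups fade, or fail only in short windows, match timing and windows and don't attribute it to wheels. If neither fades, use either assay and assess rescue through period and splitting.
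3. **Match the main groups.** All three need the same equipment, lighting history, time in darkness and scoring days.
4. **Score late.** Apply a periodogram to each mouse's final seven days, and use its actogram to date any loss.
5. **Validate the records.** Controls must test rhythmic, and knockouts must run enough to be judged.
6. **Compare the fractions still rhythmic.** State the assay and window alongside each.

Is this sure to work? No. Matching removes protocol mismatches, but the schedule hasn't been shown to outperform others. Seven days can miss a faint rhythm, and a minority of knockouts stay rhythmic unaided, which your group sizes should allow for. A restored wheel rhythm also wouldn't prove that you had restarted a stopped central clock.

Run the baseline first, then commit to the follow-up if the transgene group clearly improves on matched knockouts in the final week.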